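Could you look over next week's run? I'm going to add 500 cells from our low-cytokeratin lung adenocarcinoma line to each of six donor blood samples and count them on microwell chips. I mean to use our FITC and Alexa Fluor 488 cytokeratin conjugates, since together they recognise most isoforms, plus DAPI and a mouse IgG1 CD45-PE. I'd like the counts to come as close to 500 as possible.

Switch to indirect staining. Despite their isoform coverage, those conjugates detect only about one in ten low-cytokeratin lung cells in spiked blood on microwell chips.

Use unlabelled CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes, wash, then apply subclass-specific Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes and wash again. Expect roughly half to three-quarters of your cells, though what hides the remainder is unclear. That secondary would bind your CD45 antibody and turn leukocytes green, so replace it with clone 5B1, an IgG2a, before the run.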